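A peptide database search is meant to assign each mass spectrum to the sequence that produced it. If the database includes many doubtful predictions, wrong sequences of the same mass can outscore the true one and take its spectra. Correct identifications fall, even though the right answers are still listed.

In one synthesis of guanidines, a reactive intermediate is meant to join a chosen amine. The bulky base in the flask is also an amine, and captures some of the intermediate, lowering the yield. The mechanisms differ, but in each case an unintended candidate claims something that the intended one needs.

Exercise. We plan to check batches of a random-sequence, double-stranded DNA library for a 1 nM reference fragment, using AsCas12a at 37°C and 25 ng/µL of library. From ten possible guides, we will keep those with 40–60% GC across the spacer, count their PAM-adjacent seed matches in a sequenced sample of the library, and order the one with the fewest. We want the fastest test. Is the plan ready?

Solution. The library offers many false candidates for a fixed amount of enzyme. Its seed matches correspond to the wrong peptides or the interfering base, and the enzyme to the spectrum or intermediate. They differ in detaining the enzyme only temporarily, so the loss depends on the time spent at each as well as their number. The plan measures only number, which will be similar for every guide in random DNA. It could therefore select one that is slowed severalfold.

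The selection needs revising, using an empirical rule whose mechanism is unproven. Examine the first eight spacer bases beside the PAM, which whole-spacer GC conceals. Prefer five or more purines, then low GC, and avoid pyrimidine-rich seeds, especially uracil-rich ones. Order several of the best. Test them in triplicate with and without library, subtract no-target controls, and adopt the guide that reaches half its plateau soonest with library present.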